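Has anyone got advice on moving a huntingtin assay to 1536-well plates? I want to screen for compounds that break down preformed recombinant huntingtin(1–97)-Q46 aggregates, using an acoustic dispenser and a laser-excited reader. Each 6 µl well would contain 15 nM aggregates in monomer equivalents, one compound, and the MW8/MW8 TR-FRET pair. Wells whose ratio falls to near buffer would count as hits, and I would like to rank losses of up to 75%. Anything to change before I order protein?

Your hit rule would call inactive compounds hits, because even untreated wells would sit at buffer level. MW8/MW8 TR-FRET detects nothing from these aggregates below roughly 40 nM, and smaller wells do not make 15 nM any more concentrated.

Set the concentration from what must remain measurable. After a 75% loss, 500 nM leaves 125 nM, about three times the limit, and 1 µM leaves 250 nM. Plan within that range. For 500 nM final, combine 5 µl of 600 nM sample with 1 µl of mix containing 1 ng MW8-terbium and 10 ng MW8-d2. Read after one hour at room temperature, and scale both antibodies if you change the volume.

The point at which antigen excess starts to lower the signal is unknown, so use one pilot plate to dilute aggregates twofold from about 2 µM to below 10 nM, in replicate beside buffer blanks. If dilution raises the signal, stay below that peak, and pick a concentration high in the proportional region.

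Order enough for 1 µM, which is 6 pmol per well, plus controls and dispenser dead volume.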